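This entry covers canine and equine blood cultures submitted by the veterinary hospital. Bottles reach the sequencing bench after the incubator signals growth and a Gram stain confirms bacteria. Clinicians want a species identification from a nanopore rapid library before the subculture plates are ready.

1. Extract 1–1.5 mL of untreated broth with the BiOstic Bacteremia kit, which removes inhibitors. Skip host depletion: growth usually makes the DNA mostly bacterial, so depletion gains only about 1.6-fold and risks pore-killing impurities.
2. Clean with 1.8× AMPure XP beads whenever A260/230 falls below 2.2. Withhold extracts that remain impure, because pooled samples share pores.
3. Subtract dog or horse reads computationally, which cannot harm the run.
4. Record the host fraction in your first batches, because these expectations come from human cultures.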